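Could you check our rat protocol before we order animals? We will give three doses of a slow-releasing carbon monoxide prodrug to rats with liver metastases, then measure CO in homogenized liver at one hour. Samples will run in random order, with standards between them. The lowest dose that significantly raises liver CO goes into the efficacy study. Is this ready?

Instrument drift is the usual objection, but your random order and standards cover it.

Your selection rule, though, rests on a total that includes much that treatment leaves alone, and such totals can conceal real effects. In blood vessel cells, a regulator can block the signalling protein Rho at the bottom membrane while whole-cell Rho activity looks normal.

Liver makes its own CO, which could similarly swamp your addition and disqualify a working dose. In mouse lung, an effective dose need not measurably raise CO, probably because of this background. For rat liver that remains a suspicion.

Replace the rule with a two- to four-week pilot, starting with about six rats per group. Compare tumor growth at each dose with growth on the matched CO-depleted product, and take the lowest tolerated dose with a clear, worthwhile benefit. Record liver CO to learn whether it tracks response, but give it no veto.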